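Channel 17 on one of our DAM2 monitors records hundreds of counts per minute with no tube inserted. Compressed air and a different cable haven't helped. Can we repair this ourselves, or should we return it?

I'd send it back to TriKinetics. With dust and the cable ruled out, the likeliest cause is a failing infrared emitter or detector, or a cracked solder joint. Two checks are worth doing first:

- Run it in a dark box. If the counts stop, stray or flickering light is triggering a marginal sensor, and shielding or moving it may be enough.
- Unplug it and clean channel 17's optics with a swab barely dampened with water, then isopropanol, since air won't shift dried food. Let it dry before retesting.

If it's out of warranty and you can see a bad joint, resoldering is reasonable. Otherwise, email them the serial number and a sample file. Meanwhile, you can exclude channel 17 and use the other 31, provided they read zero when left empty overnight.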